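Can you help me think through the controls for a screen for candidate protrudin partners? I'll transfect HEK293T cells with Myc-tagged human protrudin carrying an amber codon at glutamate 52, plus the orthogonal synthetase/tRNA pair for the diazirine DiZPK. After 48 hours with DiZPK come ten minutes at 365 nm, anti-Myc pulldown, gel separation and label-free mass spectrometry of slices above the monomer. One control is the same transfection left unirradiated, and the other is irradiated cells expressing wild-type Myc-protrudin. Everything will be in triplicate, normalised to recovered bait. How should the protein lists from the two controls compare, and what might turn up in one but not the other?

Let's start with what can reach the slices above the monomer without diazirine crosslinking. We have large proteins that bind beads or antibody, large native partners running at their own size, and ubiquitinated or SDS-resistant forms of this membrane-embedded bait. Both controls contain all of those. One lacks the light and the other lacks the probe in the bait, so neither should form many bait adducts.

Could the light itself separate them? Ordinary proteins barely absorb at 365 nm, so with cooled samples we expect only minor photosensitised crosslinking. Stray activation in the unirradiated sample should also be slight under subdued lighting.

Expression is the larger difference. Wild-type bait may be severalfold more abundant, bringing weak partners above detection. Normalising to bait handles proteins that scale with it, but makes constant bead background look lower in the wild type. We can limit that by titrating down the wild-type plasmid, and the unirradiated control already matches the experiment's expression. It also matches the replacement of glutamate 52 and any readthrough of endogenous amber stops.

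So we should expect largely overlapping lists, dominated by chaperones, cytoskeletal and other abundant proteins, plus some noncovalent partners. The unirradiated list may add a few suppression-related proteins or trace adducts. The wild-type list may add weak partners, ones needing glutamate 52, or occasional photo-oxidation products. Many one-list entries will simply be near the detection limit. We keep both controls and prioritise proteins enriched over each, especially in slices matching roughly their own mass plus protrudin's.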